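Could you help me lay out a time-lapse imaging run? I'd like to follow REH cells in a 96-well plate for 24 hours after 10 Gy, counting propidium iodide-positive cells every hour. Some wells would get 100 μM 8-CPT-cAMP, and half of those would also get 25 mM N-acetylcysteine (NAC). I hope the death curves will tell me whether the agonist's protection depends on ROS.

Build the plate around 100 μM ascorbate and leave NAC out. With 8-CPT-cAMP, NAC kills a third or more of REH cells within a day, even unirradiated, so your curves would climb as though protection had failed. Ascorbate avoids that.

Image a matching unirradiated plate, and read toxicity from its scavenger-plus-agonist wells, because scavenger-only wells miss this kind of killing. Stain spare wells with CellROX Green two hours after irradiation to learn whether ascorbate lowers these particular ROS. If so, compare protection with and without it. Otherwise, choose another compatible scavenger.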